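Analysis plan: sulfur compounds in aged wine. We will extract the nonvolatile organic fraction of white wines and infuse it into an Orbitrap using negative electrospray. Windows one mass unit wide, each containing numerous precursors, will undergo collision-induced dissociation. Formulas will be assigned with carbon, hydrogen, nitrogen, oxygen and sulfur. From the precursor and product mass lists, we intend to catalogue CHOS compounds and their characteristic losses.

The formulas will come from just five elements, yet they will be used to interpret crowded windows of unknown ions. In terrestrial dissolved organic matter measured this way, some precursors so assigned, particularly as CHOS, match losses bearing P, Cl or F. That rests on little evidence, and could reflect unresolved ions, incorrect formulas or coincidence. Whether wine behaves similarly is not established, so we will check. Restricting losses to each formula at the outset would make that impossible.

We will first recalibrate on expected losses, including CO₂ and H₂O, and leave unassigned peaks in the data.

The essential step comes next. Every product m/z will be subtracted from every precursor m/z in the same window. With no formula restriction, the differences will be matched within ±0.0002 Da to thousands of negative-ion reference losses, including ones containing P, Cl and F.

Matched elements will then be compared with the assignments, beginning with abundant precursors that fragment well. By analogy with organic matter, we expect mostly agreement, with sulfur losses prevailing for CHOS and nitrogen losses for CHNO. Because these proportions vary greatly, a low proportion alone will not disqualify a formula.

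We will verify that scarcely fragmenting precursors yield few matches or none. That would weigh against pervasive chance matching without proving any particular match.

Where contradictions repeat, we will try reassignment with the three extra elements and acquisition at higher resolution. Chlorine candidates will be examined for ³⁷Cl, resolved from ³⁴S. A ³⁴S signal will count as support for sulfur, while leaving room for other ions.

Formulas with consistent matches will enter the catalogue with no claim of peak purity. Checks yielding few matches will be recorded as inconclusive. Repeatedly contradicted formulas will be entered as uncertain, and any new element will require independent confirmation.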